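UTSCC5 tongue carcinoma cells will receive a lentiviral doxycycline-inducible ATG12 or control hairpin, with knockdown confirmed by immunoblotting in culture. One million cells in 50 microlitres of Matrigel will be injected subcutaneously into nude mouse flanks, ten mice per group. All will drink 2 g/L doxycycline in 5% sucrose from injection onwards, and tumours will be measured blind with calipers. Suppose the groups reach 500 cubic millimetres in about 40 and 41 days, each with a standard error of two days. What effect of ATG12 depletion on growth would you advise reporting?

Let's start with the clocks. A million cells occupy roughly 1–2 cubic millimetres, so we need about eight net doublings, averaging five days each. Knockdown should develop within several days, leaving most of that growth exposed to it.

Could induction run out? A mouse drinking roughly 5 mL daily takes in 10 mg of doxycycline, a generous dose for these systems. With routinely refreshed bottles, we should sustain induction.

Could cells that silence the hairpin take over and hide an effect? Suppose 10% escape from the outset and depletion stops the rest. Making up that deficit takes over three doublings, or roughly 16 days, which we would see. To shrink a large effect to one day, escape would have to be both early and widespread. That is unlikely over six weeks of continuous induction, although blotting the harvested tumours would confirm it cheaply.

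Our difference is one day, with a standard error of about 2.8 days, giving a 95% interval of roughly five days faster to seven days slower. We should report that ATG12 knockdown, verified in culture, had no detectable effect on time to 500 cubic millimetres in this model. A large delay is unlikely, while a modest one remains possible.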